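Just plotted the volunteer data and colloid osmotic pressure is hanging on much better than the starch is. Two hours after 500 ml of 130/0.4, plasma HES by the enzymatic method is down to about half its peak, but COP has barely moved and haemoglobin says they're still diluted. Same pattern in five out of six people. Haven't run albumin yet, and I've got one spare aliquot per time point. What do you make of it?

This is probably real, and what I would expect from 130/0.4. Your assay estimates starch mass, whereas COP depends mainly on the number of retained molecules. Amylase cuts large chains into smaller ones, so each remaining gram can exert more pressure.

COP is also a fairly insensitive readout, because albumin supplies most of it and water follows colloid, so volume can change while pressure barely moves. Protein returning through lymph may help sustain the dilution. Finally, the enzymatic method can read low, since the surviving starch is more substituted and yields less glucose. Most of that shift probably happens during infusion, lowering your peak too, so it is unlikely to explain much of the halving.

Use the spare aliquots for albumin and total protein first, which need very little, and compare each with haemoglobin, converted to plasma dilution using baseline haematocrit. If albumin has fallen in step with dilution while COP holds, starch is supplying the difference. If it has fallen less, returning protein is contributing. Baseline plasma diluted with saline to the same albumin, if you can spare any, gives you the COP due to protein alone.

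Run o-toluidine or anthrone on leftover peak and two-hour hydrolysates to check for under-reading, since its timing in humans is uncertain, and save the remaining plasma from both for size exclusion chromatography. Note your osmometer's membrane cutoff too, because a 10 kDa membrane registers fragments that capillaries retain poorly. Keep the sixth volunteer in unless you find a dosing or sampling error.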